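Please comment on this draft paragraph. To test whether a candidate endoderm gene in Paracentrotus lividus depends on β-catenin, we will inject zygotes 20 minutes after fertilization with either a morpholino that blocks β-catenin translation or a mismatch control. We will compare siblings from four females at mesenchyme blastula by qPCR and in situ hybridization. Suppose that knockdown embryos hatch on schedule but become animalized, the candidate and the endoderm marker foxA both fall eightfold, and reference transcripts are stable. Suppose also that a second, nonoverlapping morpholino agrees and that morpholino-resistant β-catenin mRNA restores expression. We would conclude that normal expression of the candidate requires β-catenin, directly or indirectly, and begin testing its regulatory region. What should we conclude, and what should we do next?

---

The inference rests on the morpholino removing β-catenin function early and specifically enough for the expression change to be attributed to it. Translation blockers work when the relevant protein still has to be made, and sea urchin eggs are known to carry maternal β-catenin protein as well as its mRNA. Injection after fertilization could therefore leave enough protein to signal. That would undermine a negative result, but here the embryos are animalized and foxA falls eightfold, as expected when vegetal β-catenin signalling fails. Whatever maternal protein remains has evidently not masked the effect.

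Toxicity or developmental delay could also lower an endoderm transcript at a fixed sampling time. Hatching on schedule and stable reference transcripts argue against both, and animalization is a specific change of fate. An off-target effect would have to be shared by two nonoverlapping morpholinos, absent with the mismatch control and reversed by resistant β-catenin mRNA, which is very unlikely. Excess β-catenin can itself expand vegetal fates, so rescue alone would be imperfect evidence, but it does not stand alone. Sibling comparisons across four females make a peculiar batch an equally poor explanation.

The remaining possibility is that the candidate falls simply because endoderm is never specified, with β-catenin acting several steps upstream. This is entirely plausible, but the words "directly or indirectly" already allow for it. It would become an objection only if the paragraph claimed that β-catenin and TCF act at the gene itself, and the proposed regulatory work is the appropriate way to address that. Further knockdown controls would not distinguish the two routes.

The conclusion can be accepted with high confidence: normal expression of the candidate at mesenchyme blastula requires β-catenin, directly or indirectly. The paragraph needs no additional experiment. Work should proceed to the regulatory region, using reporters to find a fragment that reproduces the endodermal pattern and then testing whether its activity depends on TCF sites.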